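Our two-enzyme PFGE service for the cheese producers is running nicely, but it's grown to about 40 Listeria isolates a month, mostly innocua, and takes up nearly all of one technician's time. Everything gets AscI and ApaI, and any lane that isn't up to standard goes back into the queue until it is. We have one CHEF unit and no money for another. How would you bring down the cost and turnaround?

I'd stop routine ApaI and cap the repeats.

1. Run AscI on everything, keeping spare plugs. Add ApaI only when a match would change a producer's actions, which could nearly halve your lanes.
2. Allow one repeat from a fresh plug, with 50 µM thiourea in the running buffer for smears. Check what keeps circling the queue, because some L. innocua clones cut well with AscI but fail every time with ApaI. If ApaI fails twice while a known ApaI control cuts, report the AscI type plus "ApaI non-typeable". Keep these in your comparisons and sequence a couple, since a type recurring at one site may be a resident strain.
3. Type one isolate per species per sample, make plugs in weekly batches and run full gels overnight. Both enzymes can share a run.

Also get a quote for outsourced sequencing, which may be cheaper once you count the technician's time.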